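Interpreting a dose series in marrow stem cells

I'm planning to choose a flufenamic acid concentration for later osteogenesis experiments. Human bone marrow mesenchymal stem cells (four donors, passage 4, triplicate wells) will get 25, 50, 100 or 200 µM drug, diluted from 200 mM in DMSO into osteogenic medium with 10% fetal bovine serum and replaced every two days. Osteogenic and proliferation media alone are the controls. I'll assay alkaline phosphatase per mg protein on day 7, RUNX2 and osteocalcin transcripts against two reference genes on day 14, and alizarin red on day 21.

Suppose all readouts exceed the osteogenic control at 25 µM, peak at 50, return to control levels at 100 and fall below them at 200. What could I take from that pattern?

Your DMSO rises with the dose and is absent from the controls, so it is worth checking whether it could shape the curve. It comes to 0.0125% at 25 µM, 0.025% at 50 µM and 0.1% at 200 µM. DMSO can influence osteogenic differentiation, but appreciable effects generally need several tenths of a percent or more. It is unlikely to explain either a peak at 0.025% or a reversal by 0.1%, although a matched vehicle is easy to include in later work.

The fall at 200 µM could reflect poorer cell health, since flufenamic acid can uncouple mitochondria and affect ion channels at high concentrations. Fewer cells would directly lower alizarin red. Your normalised enzyme and transcript results are less sensitive to cell number, but stressed cells also differentiate poorly, so you would need viability data before calling this specific inhibition. Either explanation excludes that dose.

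You could reasonably conclude that the response is biphasic, with low concentrations promoting osteogenic differentiation, no net benefit at 100 µM and impairment at 200 µM. Agreement among early enzyme activity, transcripts and late mineral makes that convincing. Take 50 µM forward as the best tested concentration, keeping the same serum percentage and feeding schedule.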